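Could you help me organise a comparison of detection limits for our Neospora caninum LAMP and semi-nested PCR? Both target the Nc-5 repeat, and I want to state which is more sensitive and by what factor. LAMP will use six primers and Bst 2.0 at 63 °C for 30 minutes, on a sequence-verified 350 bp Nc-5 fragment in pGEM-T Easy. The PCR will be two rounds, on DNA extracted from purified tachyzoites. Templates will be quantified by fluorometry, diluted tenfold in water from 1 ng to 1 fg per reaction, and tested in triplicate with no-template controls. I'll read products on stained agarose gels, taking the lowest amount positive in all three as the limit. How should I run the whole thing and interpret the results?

Let's convert mass into targets. Our plasmid is about 3,400 bp, so 1 fg contains roughly 270 copies. A Neospora genome is about 60 Mb, or roughly 65 fg. If we allow, for illustration, 10 to 100 amplifiable Nc-5 repeats per genome, 1 fg of tachyzoite DNA contains only 0.15 to 1.5 copies. At equal mass, LAMP therefore receives roughly 200 to 2,000 times more target, enough to swamp or reverse a real difference between the assays.

Now we look at what runs out. Genomic targets become scarce around 1 to 100 fg, especially as linked repeats travel together, so even an excellent PCR will start failing there. The plasmid series ends with hundreds of copies, so LAMP may never reach its limit. We would probably declare LAMP more sensitive simply because of its template.

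Carryover also matters, because opening LAMP tubes and transferring first-round PCR products can seed false positives. A single stray droplet can outweigh our lowest standards, so we need separate setup, transfer and gel areas, with blanks carried through both PCR rounds.

As planned, then, the comparison cannot give a valid factor. We should run both assays on aliquots of one tachyzoite DNA dilution series, from 1 ng down to about 0.1 fg, using equal template volumes. We should dilute in low-EDTA buffer with carrier in low-binding tubes to limit adsorption. If the plasmid contains all the primer sites, we can also test both assays on it, linearised and diluted to below one copy, around 0.001 fg. After triplicates bracket each endpoint, we run twofold or threefold steps with about 20 replicates, scoring the LAMP ladder and the correctly sized PCR band. We then report each 95% detection limit in genome equivalents and their ratio with a confidence interval. Only that shared-template comparison can tell us which assay wins.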